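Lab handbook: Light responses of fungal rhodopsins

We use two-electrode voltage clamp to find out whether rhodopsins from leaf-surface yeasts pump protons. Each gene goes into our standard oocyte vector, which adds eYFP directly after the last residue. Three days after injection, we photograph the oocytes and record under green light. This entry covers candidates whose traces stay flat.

1. Log the candidate as undetermined. A directly attached C-terminal tag, even a short epitope, can silence a working pump despite surface fluorescence.
2. Make an untagged version, which tests for tag interference.
3. Also build leader–rhodopsin–Kir2.1 Golgi trafficking signal–eYFP, because untagged protein may barely reach the surface. The leader is residues 1–105 of the rat gastric H+/K+-ATPase β-subunit.
4. Record both beside the original and a known pump in one oocyte batch, since batches vary.

Evidence for these effects is narrow, so let this comparison decide each case.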